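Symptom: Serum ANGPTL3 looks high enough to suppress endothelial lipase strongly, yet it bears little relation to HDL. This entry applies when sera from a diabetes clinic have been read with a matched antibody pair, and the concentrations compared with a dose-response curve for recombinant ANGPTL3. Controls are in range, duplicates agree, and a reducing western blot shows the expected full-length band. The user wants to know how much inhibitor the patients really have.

Likely cause: The pair recognises two epitopes and therefore counts monomers. These appear to be serum's main form and inactive, whereas the recombinant curve reflects active trimers. The overestimate is probably above twofold. Denaturing blots cannot reveal it, because they pull trimers apart.

Remedy: Stop reading totals off the curve. Capture with a biotinylated N-terminal monoclonal and detect with a labelled portion of that very antibody, so that signal requires multiple chains. Calibrate against wild type shown to be trimeric by mass photometry (190 ng/mL equals 1 nM).

Verification: On Superdex 200, serum should give an early trimer peak and a larger, later total peak. Added wild type should increase the former. Added L124A, a trimerisation mutant, should increase the latter with little trimer signal. Establish monomer identity by immunoprecipitation and blue native PAGE, and correct any cross-reaction with purified ANGPTL3/8.

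Reporting: Compare HDL with fasting trimer, listing total, their mass ratio and ANGPTL3/8. Monomer predominance is thinly documented, so check it in your patients' fractions. Trimer values still cannot establish percentage inhibition.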